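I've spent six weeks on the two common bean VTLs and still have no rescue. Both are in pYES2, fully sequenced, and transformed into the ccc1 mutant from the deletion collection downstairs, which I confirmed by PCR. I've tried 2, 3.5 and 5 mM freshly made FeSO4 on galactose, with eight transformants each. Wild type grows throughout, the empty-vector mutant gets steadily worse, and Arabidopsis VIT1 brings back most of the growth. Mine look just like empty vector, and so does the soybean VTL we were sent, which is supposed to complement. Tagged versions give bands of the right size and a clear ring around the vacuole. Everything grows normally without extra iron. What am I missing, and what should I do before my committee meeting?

Your technique looks sound, so I'd suspect the strain background. Collection mutants are usually BY4741, where VTLs can fail despite rescuing in DY150, a W303 derivative. The best clue is that the soybean VTL also fails, so your strain may detect strong VIT1 activity but miss weaker VTL rescue. Request DY150 ccc1 and its parent today, and repeat your plates with all controls to see whether that explains it. Ask the soybean senders for their exact strain, plasmid and medium, and sequence your soybean clone.

Meanwhile, pre-induce in galactose and run liquid growth curves at 0, 0.5, 1, 2 and 3 mM iron, using untagged constructs and all controls. If soybean fails even in DY150 and the senders' system, stop optimising yeast and plan hairy root complementation of a legume VTL mutant.

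For the committee, show the controls, blots, localisation and planned DY150 retest. Both proteins reach the vacuolar membrane without detectable rescue in this background, but until soybean works, that says little about whether they transport iron.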